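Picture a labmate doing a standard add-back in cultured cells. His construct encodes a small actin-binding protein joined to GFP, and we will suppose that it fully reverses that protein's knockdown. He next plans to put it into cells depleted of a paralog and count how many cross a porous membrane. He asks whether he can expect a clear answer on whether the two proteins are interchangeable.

Rescue counts come from a particular construct doing a particular job at whatever dose the cells make. He can therefore expect a clear answer if the fusion works: it substitutes at that dose. Failure will be ambiguous, because such fusions can reverse their own knockdown yet miss a substitution that the untagged protein achieves. He should run the untagged protein alongside, verify its self-rescue, and blot both forms with an antibody against the protein. If he cannot, he should report any failure as applying to the fusion only.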